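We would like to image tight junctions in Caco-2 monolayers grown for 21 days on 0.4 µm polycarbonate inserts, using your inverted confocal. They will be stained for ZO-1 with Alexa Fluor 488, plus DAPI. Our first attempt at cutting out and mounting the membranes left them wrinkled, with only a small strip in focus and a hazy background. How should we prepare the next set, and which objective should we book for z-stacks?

Mount the membranes with the cells facing a #1.5 coverslip, and book the 40x oil objective (NA about 1.3), which resolves junctions while covering plenty of cells. The narrow strip of focus fits the wrinkling, and the haze is probably scatter from the polycarbonate, especially if you imaged through it.

Fix and stain in the intact insert, keeping it wet throughout. Rinse in PBS with calcium and magnesium, fix in 4% paraformaldehyde for 15 minutes, permeabilise in 0.2% Triton X-100 for 10, and block in 3% BSA for an hour. Apply the primary overnight at 4°C and the secondary with DAPI for an hour, washing both chambers three times after each.

Cut the membrane out with a fresh scalpel, then trim a central square about 4 to 5 mm across, since the rim causes much of the buckling. Clip one corner asymmetrically to track the cell side. Lay it cells up on a small drop of ProLong Glass or similar on a slide, add another drop, and lower the coverslip slowly without pressing. Cure it flat in the dark for about 48 hours. If cell height matters, use a non-setting mountant with a thin spacer and seal the edges, because curing can flatten the cells.

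Start with a 1 Airy unit pinhole, sequential channels, pixels of about 0.15 µm and 0.3 to 0.4 µm steps. Scan from just above the apical surface to the base of the nuclei, usually 20 to 30 µm, and leave membrane slices out of your projections. A 63x oil objective is better for fine junctional detail, while a 20x helps you find flat areas.

Bring a secondary-only control and a mounted blank membrane. Haze in the blank points to the filter, whereas haze appearing only with antibody calls for more washing or dilution. If the filter still interferes, switch to clear PET inserts and confirm that TEER is comparable.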